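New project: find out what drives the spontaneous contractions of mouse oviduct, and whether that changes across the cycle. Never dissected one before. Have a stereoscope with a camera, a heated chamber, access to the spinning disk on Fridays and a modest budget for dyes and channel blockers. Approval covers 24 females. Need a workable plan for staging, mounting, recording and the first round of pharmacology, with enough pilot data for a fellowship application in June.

I'd start with video and save the spinning disk for follow-up. Use four mice for practice, twelve for proestrus versus diestrus and eight for confirmation, staging by daily vaginal cytology over two cycles.

Remove ovary, oviduct and uterine tip together, trim the mesosalpinx without stretching the tube, and pin loosely on Sylgard. Perfuse with carbogenated Krebs at 36 to 37°C, equilibrate for 45 minutes, then film the isthmus at 10 to 20 frames per second. Kymographs give frequency and propagation.

Record ten baseline minutes and twenty in drug, with the other oviduct as vehicle control. Start with 1 µM nifedipine, protected from light, which should stop contractions. If they persist, L-type block may be incomplete, so compare isradipine across concentrations, alongside the T-type blocker TTA-A2, since isradipine can inhibit both types. Pacemaking can persist without movement, so next try Ani9 (1 to 3 µM, ANO1) and cyclopiazonic acid (10 µM, stores). Count mice as replicates.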